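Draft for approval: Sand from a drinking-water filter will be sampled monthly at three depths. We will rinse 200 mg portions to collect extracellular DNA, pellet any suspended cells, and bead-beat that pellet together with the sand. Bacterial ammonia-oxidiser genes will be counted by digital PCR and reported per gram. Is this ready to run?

Comments: The draft carries a solid support into extraction for the sake of what grows on it. A support can subtract as well as add, perhaps by holding freed molecules or cushioning cells, although neither explanation is established.

Here the sand brings its biofilm, but might lower recovery from the whole tube, making the filter look sparsely colonised. Sediment can cost more intracellular DNA than its attached cells supply, even at normal loads, whereas soil can be worth retaining. Labs report mixed results, so for filter sand this is only a suspicion. Check it first:

1. Spike replicate portions with about 10^7 each of distinguishable gram-positive and gram-negative cells, and wait 15 minutes.
2. Wash three times, settling the sand at 500×g for 10 minutes. Pellet the pooled washes at 10,000×g for 30 minutes.
3. Using identical buffers, extract pellet alone, sand alone and both together.
4. Measure spike recovery and native 16S yield, since established biofilm probably detaches less readily than added cells.
5. If combining lowers recovery, lyse the pellet without sand, and extract the sand separately if it retains much of the native population.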